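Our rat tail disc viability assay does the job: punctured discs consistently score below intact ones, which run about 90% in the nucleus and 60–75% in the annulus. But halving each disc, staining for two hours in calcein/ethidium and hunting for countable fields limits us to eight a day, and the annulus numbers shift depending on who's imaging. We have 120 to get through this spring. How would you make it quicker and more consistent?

I'd keep the stain, batch the preparation and replace field hunting with fixed positions. Halve discs in a blade guide and stain in a multiwell plate, staggering groups of four so each gets two hours. Around 16 to 20 daily is a reasonable target.

Place each cut face on coverglass and take 10x confocal stacks of the central nucleus and two predefined annulus sites. Fix the settings and depth, perhaps 50 to 100 µm in, because blade damage and uneven dye penetration probably explain much of your operator effect. Count afterwards, blinded, with one Fiji macro. Adding Hoechst helps, since nuclei separate more easily than elongated annulus cells.

First, check a freshly dissected disc, since calcein can miss live cells in dense annulus while ethidium still stains. If its annulus also reads low, pilot Collagenase P (1 mg/mL, one hour, 37 °C) before one hour's staining. Rat discs may need gentler digestion.

Then have two people image six discs to confirm that they agree and the puncture effect holds. Include intact and punctured discs in every batch.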